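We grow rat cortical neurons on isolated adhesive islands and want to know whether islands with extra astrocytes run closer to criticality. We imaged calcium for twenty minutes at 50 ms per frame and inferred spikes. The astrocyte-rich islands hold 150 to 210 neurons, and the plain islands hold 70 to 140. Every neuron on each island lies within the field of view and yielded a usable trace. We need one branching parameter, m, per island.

Fit each island using all its neurons, summing their spikes per frame to obtain A(t).

Suppose each spike produces m spikes, on average, in the next frame, while spontaneous firing adds h. Then E[A(t+1) | A(t)] = m·A(t) + h. Iterating k times gives m^k·A(t) plus a constant, so regressing A(t+k) on A(t) yields slope m^k. Randomly missed spikes only rescale these slopes, giving r_k = b·m^k. This is multistep regression.

That argument can fail when a fixed subset of a larger network is summed into slow frames. The estimate then falls as the subset shrinks, and preparations need comparing at one sufficiently large neuron count. Here, however, every neuron is recorded. The differing counts are real network sizes, and discarding cells would introduce the very subsampling that causes trouble.

Therefore, fit b and m over common lags spanning several autocorrelation times, τ = −50 ms/ln(m). Check stationarity against an offset exponential and a straight line, confirm that shuffling time flattens the slopes, and compare the groups with one value per island.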